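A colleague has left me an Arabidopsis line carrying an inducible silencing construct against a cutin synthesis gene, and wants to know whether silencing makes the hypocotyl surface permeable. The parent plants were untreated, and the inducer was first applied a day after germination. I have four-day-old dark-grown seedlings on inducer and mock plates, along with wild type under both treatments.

Would blue seedlings be ambiguous here? They would be if I were judging the cuticle made in the seed, since a sealed embryo can become a leaky seedling. That question calls for dissected, full-sized, undried embryos. But silencing began after germination, so the effect I'm testing belongs to the seedling. I'll flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, rinse gently, and compare induced with mock hypocotyls. The wild-type plates will show whether the inducer itself affects staining.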